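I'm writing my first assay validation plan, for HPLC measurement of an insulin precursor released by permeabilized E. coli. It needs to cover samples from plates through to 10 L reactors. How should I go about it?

Validate one HPLC method in your dirtiest matrix, probably late reactor harvest, then bridge to plates and flasks with smaller recovery and precision checks. Use ICH Q2(R2) as the framework and set acceptance criteria before collecting data. These are reasonable starting points for process development:

1. Define the purpose. State the concentration range, the smallest difference you need to detect, and whether you are measuring correctly folded precursor or all forms.
2. Fix the procedure. Specify sampling, clarification, dilution and chromatography, and use a standard of known peptide content, since powder weight includes water and salts.
3. Show specificity. Run fresh medium, permeabilizing agent, antifoam and permeabilized empty-vector culture. Confirm the peak by LC-MS and aim for resolution of at least 1.5 from misfolded or clipped forms.
4. Establish the range. Use at least six levels, back-calculating within 10%, or 20% at the quantitation limit. Confirm that diluted reactor samples agree across dilutions.
5. Measure accuracy. Spike each matrix at three levels in triplicate, aiming for 90 to 110% recovery. Include spikes before clarification to reveal losses to cells and filters. Spikes only test free product, though. Cells permeabilized by strong Lpp depletion shed vesicles that probably enclose product, so acid preparation can miss most of it in reactors even when plates assay correctly. Check your system by heating untreated, unfiltered supernatant from early, middle and late reactor samples in SDS buffer and quantifying it against standards on a Tricine gel. Require HPLC, summed over all intact forms, to agree within replicate error, and report the gel estimate if HPLC falls short. Repeat when medium, scale or permeabilization changes.
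6. Measure precision. Aim for an RSD within 5% across six independent preparations, and within 10% across three days and two analysts.
7. Test stability and robustness. Cover bench holds, 24 to 48 hours in the autosampler, frozen storage, three freeze-thaw cycles, and small changes in temperature, gradient and column lot.
8. Set routine checks. Require five standard injections within 2% RSD, carryover below 20% of the lowest standard, and a control sample every ten injections.

Do a trial run before signing the plan, paying particular attention to sampling. Permeabilized cells can keep releasing or degrading product, so fix the time to centrifugation. Plates also evaporate, while dense broth contains enough cell volume that you must state whether titers are per litre of supernatant or broth.

If results will support GMP release, involve QA now, as the limits will probably be tighter. Either way, freeze plenty of aliquots of one real harvest as your long-term control.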